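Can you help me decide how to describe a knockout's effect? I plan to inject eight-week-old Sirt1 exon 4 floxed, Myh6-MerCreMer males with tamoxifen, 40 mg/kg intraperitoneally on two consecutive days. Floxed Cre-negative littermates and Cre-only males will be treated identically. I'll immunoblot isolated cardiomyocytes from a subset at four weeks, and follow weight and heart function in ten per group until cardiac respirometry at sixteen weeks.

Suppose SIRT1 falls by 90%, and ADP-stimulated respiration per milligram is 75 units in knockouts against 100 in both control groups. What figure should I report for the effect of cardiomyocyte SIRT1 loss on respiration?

The arithmetic is (100 − 75)/100, or a 25% reduction, so the question is whether that difference can be assigned to SIRT1 loss. Tamoxifen-activated MerCreMer can injure the heart independently of its target. Here, however, identically treated Cre-only males match the floxed Cre-negative littermates, leaving no measurable Cre effect to subtract. Tamoxifen exposure is shared by all three groups.

Incomplete deletion might suggest scaling the effect up to about 28% by dividing by 0.9. That would assume respiration falls linearly with SIRT1 abundance, which is not established, and the residual signal could partly come from non-myocytes in the isolate. The adjustment is both small and unjustified. Recombination is permanent and adult cardiomyocytes scarcely turn over, so the four-week blot remains a reasonable guide at sixteen weeks.

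Respiration per milligram could also fall because of scarring or lower mitochondrial content. If the denominator is tissue mass, scar alone would have to replace roughly a quarter of the sample, which is unlikely without marked cardiac disease. Lower mitochondrial content would still be a real consequence of deletion, although the measurement should not be presented as a defect in each mitochondrion.

The figure to report is 25%, with its confidence interval. Suitable wording is: "Inducible cardiomyocyte Sirt1 deletion, which lowered SIRT1 protein by 90% at four weeks, reduced cardiac ADP-stimulated respiration per milligram by 25% at sixteen weeks in male mice, relative to both tamoxifen-treated floxed and Cre-only controls."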